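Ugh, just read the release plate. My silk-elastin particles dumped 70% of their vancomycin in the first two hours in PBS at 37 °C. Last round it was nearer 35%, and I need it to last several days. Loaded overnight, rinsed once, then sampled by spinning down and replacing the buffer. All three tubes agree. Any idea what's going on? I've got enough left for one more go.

Most likely, free or surface-bound vancomycin survived the single rinse. Lower loading or less well-set silk could also raise the percentage. Before using your last batch, check the standards and loading calculation, subtracting rinse losses.

Then load it and split it:

- Rinse half quickly three times in cold water, assaying each rinse and a time-zero sample. A smaller burst implicates carryover.
- Treat the rest identically, but dry and anneal it in water vapour overnight before release. Further improvement suggests too little beta-sheet.

Resuspend gently, and keep a little in water alongside the PBS. Release only in PBS means salt is displacing the drug.

Even 35% in two hours makes several days a stretch, so reserve some particles to embed in a silk hydrogel as an extra barrier.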